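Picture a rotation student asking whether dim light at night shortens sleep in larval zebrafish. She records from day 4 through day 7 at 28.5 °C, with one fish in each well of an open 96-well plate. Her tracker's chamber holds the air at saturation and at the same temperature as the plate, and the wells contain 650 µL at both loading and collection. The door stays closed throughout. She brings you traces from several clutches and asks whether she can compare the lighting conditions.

Now, when you hear of three nights in an open plate, you should ask where the water went. In an ordinary tracker, some goes into the air while the salt stays behind. Lose a tenth of the volume and the concentration climbs about eleven percent. Then somebody tops up the wells, startling the fish and bringing the salinity down all at once. In that setting, you would cover the plate with optical adhesive film, which the larvae tolerate, and throw out the wells with bubbles.

But look at her chamber. The air is saturated, and she recovered the volume she put in without adding a drop. There was no appreciable evaporation to concentrate the salts, and no refill to dilute them. Film has nothing to correct here.

So tell her to go ahead. She should confirm that detected movements match the video under both lighting conditions, and call any unbroken minute or more of stillness sleep. Then she should plot each day and night, check that her controls stay rhythmic, and compare nighttime sleep between conditions across clutches.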